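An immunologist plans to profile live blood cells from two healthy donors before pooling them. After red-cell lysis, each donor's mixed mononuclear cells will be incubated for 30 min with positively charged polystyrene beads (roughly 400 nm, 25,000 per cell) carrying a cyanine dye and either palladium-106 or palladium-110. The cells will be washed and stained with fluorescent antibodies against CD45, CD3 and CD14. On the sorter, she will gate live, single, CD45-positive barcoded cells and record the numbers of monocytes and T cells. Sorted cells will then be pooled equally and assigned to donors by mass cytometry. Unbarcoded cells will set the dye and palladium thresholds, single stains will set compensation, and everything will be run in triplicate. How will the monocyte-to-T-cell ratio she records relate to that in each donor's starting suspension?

Let's start with what the sorter counts. A cell enters our ratio only if it carries enough cyanine to cross the threshold. The recorded ratio is therefore the starting ratio multiplied by the fraction of monocytes labelled, divided by the fraction of T cells labelled.

Should those fractions match? Monocytes are phagocytes and readily engulf 400 nm cationic particles. Resting T cells are small, have little cytoplasm and take up such particles poorly, especially in 30 minutes. Unequal brightness would be harmless if both cleared the threshold, and 25,000 beads per cell is a large excess that could label T cells just by sticking. But we would then be relying on surface beads surviving washing and staining on nearly every T cell, while monocytes hold theirs inside. As a rough illustration, labelling 90% of monocytes and 20% of T cells turns a true ratio of 1:5 into 0.9:1.

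Could we lose enough monocytes to offset that? Heavily loaded ones may die, clump or adhere to the tube. In our example we would need to lose nearly four-fifths of them, which is unlikely in a short incubation.

Now imagine the T cells took up nothing. We would still see a bright, live, CD45-positive population, and palladium would still assign it cleanly to donors. The unbarcoded and single-stain controls would look fine, and equal pooling would preserve the bias.

We should therefore expect her recorded monocyte-to-T-cell ratio to be higher than the starting ratio in both donors, probably substantially and not necessarily by the same factor. She should count CD14 and CD3 cells before the barcode gate, compare them with a bead-free aliquot, and measure the labelled fraction of each. To preserve composition in the pool, she could barcode with metal-tagged anti-CD45 antibodies instead.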